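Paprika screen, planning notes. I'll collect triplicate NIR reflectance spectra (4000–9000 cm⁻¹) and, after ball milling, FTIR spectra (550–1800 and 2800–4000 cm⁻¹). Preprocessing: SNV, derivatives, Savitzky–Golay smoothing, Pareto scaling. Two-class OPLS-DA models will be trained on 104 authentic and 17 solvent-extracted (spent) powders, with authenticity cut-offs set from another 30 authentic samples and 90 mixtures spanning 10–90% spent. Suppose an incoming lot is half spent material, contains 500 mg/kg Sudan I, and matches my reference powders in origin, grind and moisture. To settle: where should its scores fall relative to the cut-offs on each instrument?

Fingerprinting of this kind grew up on ground agricultural products, and it relies on a uniform powder whose bulk composition differs at the percent level. Your lot fits that description. Paprika contains roughly 10–15% extractable oil, so replacing half with spent material removes several percent of its mass as lipid. That weakens the NIR C–H bands near 4300 and 5800 cm⁻¹ and the FTIR bands near 1745, 2855 and 2925 cm⁻¹. SNV preserves these changes relative to the carbohydrate and protein bands, and origin, grind and moisture are matched.

Could Sudan I make the lot look authentic again? It restores visible colour, but your ranges begin at about 1110 nm, well beyond its electronic absorption. Only its vibrational bands contribute, and at 0.05% by mass it is roughly a hundred times less abundant than the missing oil. It would take percent levels to compete, and even then an aromatic azo dye would not replace the ester and aliphatic bands.

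The lot should fall clearly on the adulterated side of the cut-off on both instruments, roughly midway between the authentic and spent classes and alongside your 50% mixtures. The dye should barely move either score, so detecting it would need a separate assay such as LC–MS/MS.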